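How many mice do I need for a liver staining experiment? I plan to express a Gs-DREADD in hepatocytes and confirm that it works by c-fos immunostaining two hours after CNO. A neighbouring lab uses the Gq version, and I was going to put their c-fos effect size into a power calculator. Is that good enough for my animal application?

No, you could be powering for a difference that isn't there. In mouse AgRP neurons, the Gq receptor gives strong c-fos at two hours, whereas a working Gs receptor raises phosphorylated CREB (pCREB) and leaves c-fos detectably no higher. Whether your hepatocytes do likewise is something to check.

Pilot about three expressing mice on CNO and three on saline, all freely fed. Stain adjacent sections for both markers, with known positive tissue, and score the percentage of receptor-positive cells stained per mouse. Treat pCREB as the likelier readout, and trust c-fos only if it follows activation in your hands.

If pCREB responds, take the difference between group means, d, and the standard deviation between mice, s. For 80% power at a two-sided 5% level, you need roughly 16 × (s/d)² mice per group. Round up generously, because a small pilot gives a rough estimate of s. Add a reporter-only group given CNO, and don't exclude mice for missing c-fos. Apply for the pilot now, and let it set the cohort size.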